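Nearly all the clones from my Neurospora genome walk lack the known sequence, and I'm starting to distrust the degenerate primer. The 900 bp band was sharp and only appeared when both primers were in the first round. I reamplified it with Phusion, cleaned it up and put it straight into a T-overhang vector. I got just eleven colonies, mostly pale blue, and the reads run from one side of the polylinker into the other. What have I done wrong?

The likeliest mistake is a missing A-tailing step. Phusion leaves blunt ends, which a T-overhang vector can't readily accept. Your reads show empty vector, so they say nothing against the degenerate primer.

1. Reamplify the band and purify it, because leftover Phusion will remove the added A. If you cut it from a gel, use blue light or minimal UV.
2. Incubate up to 7 µl of product in a 10 µl reaction with ordinary Taq buffer containing magnesium, 0.2 mM dATP and 2 to 5 units of standard Taq for 20 minutes at 72°C.
3. Ligate the same day at about a 3:1 molar ratio, roughly 45 ng of insert for 50 ng of a 3 kb vector. Include vector-only and control-insert ligations.
4. Screen white colonies with vector primers, and sequence three or four giving 900 bp more than empty vector.

If the control insert also fails, test the cells with uncut plasmid, then replace the ligase buffer and vector. Alternatively, use a blunt cloning kit, or sequence the purified band directly with your specific primer, which may save you cloning at all.

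A real walk should continue beyond that primer through your known sequence and into new flank.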